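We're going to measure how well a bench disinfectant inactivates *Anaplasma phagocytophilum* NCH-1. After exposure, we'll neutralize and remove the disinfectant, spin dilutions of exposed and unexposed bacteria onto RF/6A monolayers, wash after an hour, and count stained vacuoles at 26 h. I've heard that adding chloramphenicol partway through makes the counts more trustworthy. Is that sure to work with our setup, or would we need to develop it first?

Yes, it works for this strain in these cells. Their vacuoles start discharging bacteria around 18 h, so original vacuoles disappear while small new ones form nearby. Without the drug, your 26 h counts would be roughly a quarter of what they should be, understating both the starting dose and the survivors. Chloramphenicol keeps the vacuoles full and stops reinfection. At 16 h after inoculation, bring every well, including the unexposed controls, to 105 µM (34 µg/mL). Leave it on until you fix at 26 h, and calculate the log reduction from those titers.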